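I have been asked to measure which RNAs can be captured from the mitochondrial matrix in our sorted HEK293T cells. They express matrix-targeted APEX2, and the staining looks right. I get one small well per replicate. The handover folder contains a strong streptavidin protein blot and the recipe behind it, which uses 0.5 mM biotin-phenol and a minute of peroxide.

With so few cells, RNA yield decides whether this works, and that blot only tells me about protein. The inherited dose will leave much of the RNA unlabeled. I could use ten times more biotin-phenol, but I would then collect substantially more RNA from outside the matrix. Biotin-aniline at 5 mM raises recovery while staying local, and cells tolerate the probe itself well.

I'll load it for 30 minutes at 37°C, give 1 mM peroxide for 10 seconds, and quench three times in 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Extraction follows at once, then DNase and streptavidin beads.

How much will I gain? The direct dose evidence rests on the L242F variant, so I should run 0.5 mM biotin-aniline alongside. Assaying equal cDNA fractions, my percent recovery is 100 × k × 2^(Ct_input − Ct_enriched). Here k is input mass reverse transcribed, divided by pulldown mass, divided by the eluate fraction reverse transcribed. If MT-ND1 recovery climbs and the MT-ND1/XIST recovery ratio holds, I'll commit to 5 mM.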